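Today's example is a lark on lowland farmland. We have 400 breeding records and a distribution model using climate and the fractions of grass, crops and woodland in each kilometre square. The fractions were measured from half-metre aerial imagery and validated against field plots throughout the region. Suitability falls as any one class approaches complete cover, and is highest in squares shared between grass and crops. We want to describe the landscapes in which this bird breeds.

Numbers like these come from labelling tiny pieces of ground and adding up their areas within each square. So when you see 40 for grass, about forty percent of that square is grass.

You would have to be more cautious if the layers had been made by merging several classified maps into consensus scores. Those mix cover with agreement, and a bird living where the maps conflict can appear to avoid nearly every class. You would then map the largest class value per pixel and ask whether suitable sites lay where it was low.

But look at what we have. These are measured fractions, checked in the field across our region. If no class dominates a square, the square really is mixed, and that uncertainty check does not apply.

So we read the response curves in the ordinary way, remembering that more of one class leaves less room for the others. We report that breeding suitability is highest in landscapes combining grass and crops, and we give the range of cover over which it peaks.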